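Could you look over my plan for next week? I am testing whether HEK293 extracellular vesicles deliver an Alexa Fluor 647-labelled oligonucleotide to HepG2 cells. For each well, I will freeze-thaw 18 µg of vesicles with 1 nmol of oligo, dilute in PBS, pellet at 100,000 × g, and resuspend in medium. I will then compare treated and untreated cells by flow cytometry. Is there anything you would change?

What stands out is that only 18 µg goes into that ultracentrifuge tube. Re-pelleting so little can wipe out nearly all the vesicle-associated fluorescence, probably through poor recovery, and a functioning carrier would appear to have failed.

Drop that step. Load in 20 µL of DMEM and transfer all of it to about 100,000 cells, ending at 250 µL of medium with vesicle-depleted serum.

Untreated cells cannot account for the free oligo now present, so add wells receiving 1 nmol in the same buffer without vesicles. Both conditions then contain 4 µM. Include a lipofection positive control too.

Wash the cells after 4 hours. Report vesicle-well fluorescence minus oligo-only fluorescence, alongside the percentage of positive cells. If the gap is narrow, titrate the vesicles. A gap alone does not establish cytosolic delivery.

The evidence against spinning comes from a single lab, so you can check by comparing a parallel prep on aldehyde/sulfate latex beads before and after pelleting. Should free oligo enter your cells readily, purify a larger batch and confirm recovery.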